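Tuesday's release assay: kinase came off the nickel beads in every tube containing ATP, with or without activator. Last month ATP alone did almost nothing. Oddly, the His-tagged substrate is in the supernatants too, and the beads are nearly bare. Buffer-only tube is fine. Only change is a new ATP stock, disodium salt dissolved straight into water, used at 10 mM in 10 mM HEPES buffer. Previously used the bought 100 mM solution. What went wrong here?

Your new ATP stock is almost certainly acidic. Disodium ATP in water sits at around pH 3, and at 10 mM it can overwhelm 10 mM HEPES. As the pH falls below about 6, the His tag becomes protonated and leaves the nickel, taking the kinase along with the substrate. The bought solution would have been neutralized already.

To confirm, mix a mock reaction without protein and spot it on pH paper beside your buffer.

Remake the stock by dissolving the ATP in about 70% of the final volume, bringing it to pH 7.0 to 7.5 with NaOH on ice, and topping up to 100 mM. Expect to need roughly 1.5 to 2 equivalents of base, and go slowly near the end. Freeze it in aliquots. Raise the HEPES to 50 mM at pH 7.5 and, unless you need 10 mM ATP, use 1 mM with 5 mM MgCl2.

Before repeating the assay, check that substrate stays on the beads with ATP alone, using the bought solution alongside if any remains. If it still elutes at neutral pH, check for EDTA or DTT in the mix and try fresh resin. Tuesday's run can't tell you anything about the activator, but it gives you no reason to doubt last month's result.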